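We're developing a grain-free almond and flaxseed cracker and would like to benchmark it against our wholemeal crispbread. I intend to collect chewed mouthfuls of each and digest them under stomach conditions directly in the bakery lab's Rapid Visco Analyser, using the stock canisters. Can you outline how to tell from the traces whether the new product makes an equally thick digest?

Whole chewed mouthfuls are going into a smooth-walled canister, and that matters. With cereal foods such as crispbread, the paddle sweeps the mass around and mixes it badly. The reports are only incidental and don't establish how far the readings shift. Nor is it established how nuts and seeds behave, so you could be comparing a mixed sample with an unmixed one.

Start a pilot of each product, stop it early and inspect the paddle for a riding lump. If you find one, attach three 1 × 1 × 50 mm plastic baffles vertically at even spacing inside the canister, leaving about 1 mm to the usual paddle. This works for crispbread, but you must see for yourself that it mixes your cracker.

Match the digests at about 12.5% solids in 25 ml, with pepsin at pH 3, and run them for 120 minutes at 37 °C and 120 rpm. Keep short spikes separate from the baseline. They could be fragments jamming at a baffle, and their duration is no more than a clue to breakdown speed.

If either product drags, confirm that baffles mix both, then benchmark on relative final viscosity in that one canister.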